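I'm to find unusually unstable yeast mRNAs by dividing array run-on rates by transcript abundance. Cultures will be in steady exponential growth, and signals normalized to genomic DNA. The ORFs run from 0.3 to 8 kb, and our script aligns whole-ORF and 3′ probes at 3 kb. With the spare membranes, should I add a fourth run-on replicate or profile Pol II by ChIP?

The obvious worry is that synthesis and decay won't be in balance, but steady growth takes care of that.

What bothers me more is picking extremes from a collection so varied in size. If size affects the measurement, the extremes fill up with whichever size it favours. I remember that heat-set legume gels can seem to have weak protein networks, probably because trapped bubbles soften them in compression. Testing stiffness at tiny deformations, where holes matter less, helps tell the two apart.

My equivalent of the bubbles is ORF length. Run-on happens to fall off with length much faster than Pol II ChIP, even after genomic DNA normalization. Short genes would get inflated synthesis rates, and I'd call their messages unstable. A fourth replicate would only reproduce that error.

The membranes should go to coding-region ChIP from matching cultures. Our script fixes the seam at 3 kb but leaves the excess slope within each class. I'll turn both log2 datasets into z-scores, saving the run-on mean and SD, and fit lowess curves against length for each assay and probe design. Taking ChIP's trend as real, I'll define bias as the run-on curve minus the ChIP curve. Then I'll calculate (run-on z − bias) × SD + mean, back-transform, and only then divide by abundance.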